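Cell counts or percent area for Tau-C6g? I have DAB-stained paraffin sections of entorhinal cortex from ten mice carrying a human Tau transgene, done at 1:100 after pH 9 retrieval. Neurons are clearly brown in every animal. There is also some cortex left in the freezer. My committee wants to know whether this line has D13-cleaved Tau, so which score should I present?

Neither score answers that, because Tau-C6g also stains paraffin mouse brain that has no epitope for it. Run your frozen cortex on a denaturing western beside wild-type lysate, intact recombinant human Tau and a cleaved standard (200 ng Tau plus 330 ng active Caspase-6, at 37°C for one and four hours). Dilute the antibody so that it sees the standard but not intact Tau. Look for a Tau-sized band missing from both negative controls. If none appears, tell your committee the question remains open, since blots can miss cleaved Tau from brain.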